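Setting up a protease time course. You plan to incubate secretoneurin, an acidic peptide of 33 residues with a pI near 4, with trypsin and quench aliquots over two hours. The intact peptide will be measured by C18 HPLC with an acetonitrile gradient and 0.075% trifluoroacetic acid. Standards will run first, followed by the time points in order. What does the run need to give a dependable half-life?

Put blanks after the top standard and the concentrated early time points. A peptide of this description is reported to carry over into the next injection under these conditions, particularly at higher concentrations. Residue from an early aliquot could be counted as surviving peptide in a later one, making digestion look slower. A stronger gradient is no assurance, because the reported carry-over persists when the final acetonitrile level goes from 66.5% to 98%.

The effect is described as most evident with little or no protamine present. Find out whether adding some helps your assay:

1. Begin before any protamine has entered the instrument, since it may coat the system. Obtain a clean blank.
2. Inject the highest standard and then water. Look for a peak at the peptide's retention time.
3. Inject 75 µg/mL protamine alone, which could release peptide that water leaves behind.
4. Once both kinds of blank run clean, repeat the series with 75 µg/mL protamine in the standard.
5. Accept the spike if it makes evident carry-over negligible or increases the standard's area, provided mixtures stay clear and peaks stay resolved.
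6. If you accept it, add 75 µg/mL to every standard and sample. Add it only after quenching, because trypsin also digests protamine.
7. Confirm recovery by adding a known amount of peptide to one quenched digest, and check that fragments and protamine separate from the intact peak.

The spike is a workable recipe, though it has not been shown to beat other remedies or remove every trace. If it fails step 5, leave it out, try needle washes for any carry-over, and inject blanks until they are clean.

Run this check before starting the digest, and fit the half-life from a run in which clean blanks separate concentrated injections from dilute ones.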